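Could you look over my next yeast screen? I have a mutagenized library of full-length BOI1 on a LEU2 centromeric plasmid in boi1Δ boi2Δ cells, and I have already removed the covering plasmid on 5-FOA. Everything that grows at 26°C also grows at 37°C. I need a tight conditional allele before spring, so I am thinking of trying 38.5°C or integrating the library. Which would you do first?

I would try 35°C first. Full-length boi1 mutants can fail there yet grow at 37°C, perhaps because heat raises the lipid PI(4,5)P2, which props up a weakened lipid-binding domain. Going hotter may never reveal them. Stay with the centromeric plasmid, as integration has failed to deliver these alleles.

Replicate at 26°C, 35°C and 37°C on shelves you have measured. Two days later, pick whatever grows at 26°C but fails at 35°C, regardless of 37°C. The evidence comes from one background, so confirm each profile by serial dilution beside the parent.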